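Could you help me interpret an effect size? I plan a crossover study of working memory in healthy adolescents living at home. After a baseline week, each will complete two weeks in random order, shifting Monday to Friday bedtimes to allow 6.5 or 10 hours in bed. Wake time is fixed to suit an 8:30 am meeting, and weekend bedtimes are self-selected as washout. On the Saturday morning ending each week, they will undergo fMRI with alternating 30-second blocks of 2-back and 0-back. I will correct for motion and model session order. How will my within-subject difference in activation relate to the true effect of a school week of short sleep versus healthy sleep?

Let's start with the sleep we actually deliver. If waking is around 7:30, bedtimes are 1:00 am and 9:30 pm. Adolescents will fill most of the short window but often lie awake in the long one, so we might get roughly 6 versus 8.5 to 9 hours asleep. Our nominal 3.5-hour gap becomes about 2.5 to 3 hours, which still compares short with healthy sleep. We would have serious dilution if the long week yielded only seven hours or so, or if naps repaid much of the loss. Actigraphy and diaries would show that.

Next, could short sleep carry over? Two weekend nights may not clear the debt, and modelling order cannot guarantee its removal. But we scan after five further long nights, giving seven recovery nights altogether. Any residue should be small, affect only those restricted first, and tend to shrink the difference.

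Finally, we measure 2-back minus 0-back, and sleepiness can affect both. Any shared change cancels, while lapses during the monotonous 0-back can alter the contrast. We should check accuracy and reaction times at each load before attributing a difference specifically to working memory.

So we should get a reasonable, perhaps slightly conservative, estimate of how five nights of short versus healthy sleep change load-related activation on a Saturday morning. We should report it against measured sleep, without scaling it up to 3.5 hours or treating it as the effect of months of restriction.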